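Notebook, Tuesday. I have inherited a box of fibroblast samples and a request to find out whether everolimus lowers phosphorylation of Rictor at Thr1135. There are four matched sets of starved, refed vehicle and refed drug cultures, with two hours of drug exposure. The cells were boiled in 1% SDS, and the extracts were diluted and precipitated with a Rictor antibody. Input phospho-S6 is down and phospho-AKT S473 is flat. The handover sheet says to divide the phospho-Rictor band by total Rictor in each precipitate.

Is Rictor a safe denominator after everolimus? I would worry about treating it as constant if it had reached the beads by holding on to mTOR in a mild lysate. A short treatment can reduce that recovery even with phospho-AKT unchanged.

These extracts were boiled in SDS, though, and the antibody captured Rictor itself. The complexes were already dismantled in every sample, so the strength of the mTOR contact has no bearing on yield. The handover calculation is the right one.

I will blot the eluates for phospho-Thr1135 and total Rictor, keep both signals in the linear range, and subtract background. For each lane I will calculate phospho-Rictor divided by total Rictor, which also corrects for uneven capture. Then I will divide each drug ratio by its matched vehicle ratio and plot the four values with a confidence interval. The starved lanes will show how much phosphorylation refeeding added.

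If the ratio falls consistently, I will report that everolimus reduced Rictor Thr1135 phosphorylation. I can run the gels as planned.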